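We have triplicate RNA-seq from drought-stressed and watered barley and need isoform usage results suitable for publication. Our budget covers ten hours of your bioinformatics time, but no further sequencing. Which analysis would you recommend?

I would use Salmon followed by edgeR's diffSplice (version 4.6 or later), with IsoformSwitchAnalyzeR for publication figures and predicted consequences for each switch. This fits ten hours and suits triplicates, where DEXSeq can be too liberal and satuRn detects little. That advantage may not hold everywhere, so check that the t-test P-value histogram is flat apart from a peak near zero.

Quantify against BaRTv2, which represents barley isoforms much better than the standard Morex gene annotation, using genome decoys, --gcBias, --seqBias and --numGibbsSamples 100. Import with catchSalmon and divide each transcript's counts by its overdispersion to correct for noise from reads shared between isoforms. Filter out weakly expressed transcripts with filterByExpr, normalise, and run glmQLFit then diffSplice. Report switches with an FDR below 0.05 and a change in isoform fraction of at least 0.1.

I would allow two hours for quality control, two for setting up quantification, two for testing, and four for inspecting top hits, figures and methods. Check replicate clustering and 3' bias first, since unequal RNA quality can mimic switching.

If your main interest is splicing events such as intron retention, which is common in stressed plants, STAR with rMATS is a better use of the time. The 3D RNA-seq app is a good alternative if you want to run the analysis yourselves. With short single-end reads or much under 20 million per sample, restrict claims to well-expressed genes.

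Keep any remaining RNA for RT-PCR on five or so key switches, as reviewers are likely to ask. Send the reads, cultivar name and sample sheet, including batches, together so that the hours go on analysis.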